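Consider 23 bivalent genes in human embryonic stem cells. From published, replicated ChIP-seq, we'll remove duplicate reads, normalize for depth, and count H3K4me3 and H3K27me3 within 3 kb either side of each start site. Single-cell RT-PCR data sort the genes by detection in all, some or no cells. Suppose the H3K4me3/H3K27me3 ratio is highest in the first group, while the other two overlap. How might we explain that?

Let's draw two axes, with the chromatin ratio on one and the fraction of cells with detectable RNA on the other. H3K4me3 accompanies promoter activity and H3K27me3 accompanies Polycomb repression, so the top group makes sense. Before accepting that, we should ask what the handling does to each axis.

On the chromatin side, fragmentation can release open DNA more readily, and the two antibodies recover their targets with different efficiencies. Depth normalization doesn't correct that, so a ratio of one needn't mean equal amounts of the marks. However, antibody efficiency mostly rescales all genes together, and accessibility affects both precipitations. Removing duplicates can trim tall H3K4me3 peaks, while the 6 kb window dilutes narrow peaks relative to broad H3K27me3 domains. These steps could compress differences, but to invent the top group they would need a strong bias that happened to track an independent RNA assay. That seems unlikely.

On the RNA side, dissociation can disturb transcription, while lysis, tube surfaces and reverse transcription lose some molecules. Losses hardly affect detection of an abundant message, but they readily turn one or two copies into none. So the boundary between some cells and no cells is soft, and that plausibly contributes to the overlap. Lysis also releases genomic DNA, but that would give false positives only with assays able to amplify it, and it wouldn't naturally select the genes with high ratios.

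Our likeliest explanation is that bivalency covers a range of activity. Genes weighted towards H3K4me3 are transcribed often enough for RNA to be found in every cell. Genes weighted towards H3K27me3 fire rarely or not at all, and whether we catch them depends on burst timing, RNA lifetime and detection sensitivity, which a population ChIP ratio resolves poorly. With only 23 genes, the overlap doesn't establish that the lower groups are identical. We can report an association between the ratio and consistent expression, without claiming causation or that both marks share a nucleosome.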